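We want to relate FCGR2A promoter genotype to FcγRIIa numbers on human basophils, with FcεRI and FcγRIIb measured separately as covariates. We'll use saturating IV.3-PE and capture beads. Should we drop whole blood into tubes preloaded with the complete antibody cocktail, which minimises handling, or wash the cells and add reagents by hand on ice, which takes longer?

Either way, you will be flooding a scarce receptor with antibody while a much commoner relative sits beside it. An antibody's preference between relatives protects you less as the dose climbs, so even slight binding to the common one can rival the intended signal.

For you, that means IV.3 landing on FcγRIIb. Counts would be too high by an amount that varies with each donor's IIb, which could bury a genotype effect or imitate one.

Wash the cells and add by hand, because IIb needs to be blocked before IV.3 arrives, and a preloaded cocktail leaves no room for that. In cold azide buffer, add a validated Fc block (Human TruStain FcX is suitable), then unlabeled aglycosylated 2B6 at 10 µg/mL. Wait about 15 minutes and add IV.3 and your gating antibodies without washing. This goes for every donor's IIa tubes, but never the IIb tubes.

Other labs report varying results, so test some samples with and without 2B6. Look for B cells dropping to about background while monocytes keep their signal, and increase the 2B6 if they don't drop.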